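Plasma amino acid analysis is meant to show what was circulating when an animal's blood was drawn. If mouse blood waits a couple of hours on ice, however, much of its arginine can disappear while ornithine climbs, probably because arginase is still at work. Physiologists therefore spin each tube at once and freeze the plasma. More generally, cooling an enzyme with its substrate may leave enough activity to alter the result.

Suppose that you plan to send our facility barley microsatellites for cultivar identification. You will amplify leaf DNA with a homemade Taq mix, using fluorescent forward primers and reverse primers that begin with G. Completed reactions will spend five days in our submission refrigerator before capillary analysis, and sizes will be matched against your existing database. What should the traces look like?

Our queue is your ice bucket, a cold interval in which conversion may continue. Read Taq for arginase, your A-tailed allele for arginine, and a longer fragment for ornithine. The true peak would shrink beside a new one, and a pure cultivar could appear mixed or fail to match. Spinning won't help you, since the polymerase is dissolved.

In susceptible human STR assays, five refrigerated days give a peak one base longer at roughly a quarter of the allele's height, probably because Taq adds a second untemplated base. A 5′ G on the unlabelled primer, often chosen to improve tailing, favours this. Your barley assay may or may not behave that way. Please add EDTA to about 3 mM directly after cycling, and book a pilot comparing fresh product with treated and untreated aliquots after five days. If your assay is affected, the longer peak should grow only in the untreated aliquots.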